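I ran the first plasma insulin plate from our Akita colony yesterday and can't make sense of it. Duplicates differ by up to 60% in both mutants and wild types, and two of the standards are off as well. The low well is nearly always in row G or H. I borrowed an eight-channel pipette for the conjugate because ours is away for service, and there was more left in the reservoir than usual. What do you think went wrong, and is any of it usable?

The borrowed pipette almost certainly underdelivered conjugate on the channels serving G and H, which explains both the low wells and the leftover reagent. Poorly sealing tips are likeliest, followed by worn seals. Holding it tilted in a shallow reservoir can also make the end channels draw air.

To check, draw up dyed buffer with the same tips and watch for low levels or drips, then weigh each channel's delivery (100 µL of water is 100 mg). If reseating the tips or using the manufacturer's own doesn't cure it, use another pipette or a repeater. If it passes, check the washer's G and H channels.

Rows A to F may be usable. Exclude all of G and H, including wells that look fine, and refit the curve. You want about six standard levels recovering within 20%, duplicate CVs below 15% and controls in range. Check whether you've lost the blank or lowest standards, because Akita samples may then fall below the usable curve. Treat samples with one surviving well as provisional, and don't apply a correction factor.

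Rerun the affected samples, or everything if the curve fails, with a few good samples to bridge the plates. If plasma is scarce, run standards alone first, and spread genotypes across rows so a pipetting fault can't mimic a phenotype.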